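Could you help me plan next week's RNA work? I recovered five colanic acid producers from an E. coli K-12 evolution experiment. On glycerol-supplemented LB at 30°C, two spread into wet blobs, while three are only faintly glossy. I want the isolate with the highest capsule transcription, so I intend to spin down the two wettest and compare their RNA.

Test all five and the ancestor, because plates cannot rank transcription. Wetness can mostly reflect released polymer, so a faintly glossy isolate that retains its capsule could be your highest expresser.

Grow them in matching broth at 30°C, sampling during growth and in stationary phase. First spin 1 ml at 3,300 × g for 10 minutes. Capsule-coated cells can resist pelleting, so if the liquid stays cloudy, extract from whole culture to avoid losing them. Choose your isolate by *wza* RT-qPCR, normalized to 16S rRNA and then to the ancestor.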